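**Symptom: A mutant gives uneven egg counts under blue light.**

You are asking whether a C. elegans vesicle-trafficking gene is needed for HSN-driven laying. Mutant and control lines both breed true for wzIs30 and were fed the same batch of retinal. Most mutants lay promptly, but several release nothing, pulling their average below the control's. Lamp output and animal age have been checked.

**Possible cause:** Carrying wzIs30 on both chromosomes leaves some worms with malformed HSNs. Your mutation may worsen this, so matching the control's transgene dose is insufficient.

**Fix:** Retest with single-copy animals. Cross homozygous transgenic males with hermaphrodites of the same background that lack wzIs30, separately for mutant and control. Assay YFP-positive daughters from fresh matings.

**Confirm:** How often this damage occurs is unknown, so examine HSN cell bodies, processes and vulval synapses in each genotype. Attribute a remaining deficit to signaling only if the neurons look normal.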